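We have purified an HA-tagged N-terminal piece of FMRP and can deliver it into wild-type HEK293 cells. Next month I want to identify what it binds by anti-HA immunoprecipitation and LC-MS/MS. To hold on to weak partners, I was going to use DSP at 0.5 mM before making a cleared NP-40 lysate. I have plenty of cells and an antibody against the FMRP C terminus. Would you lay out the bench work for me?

Build the experiment around 10 µM DSP. Although 0.5 mM is at the gentle end of ordinary protocols, it is enough to make most of this fragment insoluble, probably by linking the assemblies it joins into networks that spin down. Expect it to stay soluble at roughly 1–10 µM. Three twofold dilutions from your planned dose would only get you to about 60 µM.

Begin with eight equally dense wells, assigned to 0, 0.5, 1, 5, 10, 25, 50 and 100 µM. On the day, dissolve DSP at 4.04 mg/mL in dry DMSO to give 10 mM, and make 100× working stocks. Wash the cells, cover them with equal volumes of PBS containing each dose, and leave them for 30 minutes at room temperature. Stop the reaction with 20 mM Tris, pH 7.5, for 15 minutes.

Next, extract with 1% NP-40 in 25 mM Tris, pH 7.4, 150 mM NaCl, 1 mM EDTA and 5% glycerol. Keep the pellets when you clear the lysates. Load the same cell equivalents of pellet and supernatant with reducing agent. Probe for HA, and use your C-terminal antibody to follow endogenous FMRP as the partner.

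For both proteins, graph pellet signal over soluble signal at each dose. Your working concentration is the last one before either curve lifts clearly above the zero-DSP value. If that happens at the first dose, dilute further.

These numbers have a slim basis, and it isn't established that 10 µM outperforms leaving DSP out. Check by comparing endogenous FMRP recovery in treated and untreated pulldowns, and by looking for slower bands without reducing agent.

Finally, enlarge the cultures without changing density or DSP per cell. Once HA enrichment is confirmed, analyze three or more replicates against cells given the same crosslinking but no fragment. Hits need not be direct binders, since RNA or other proteins can bridge them.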